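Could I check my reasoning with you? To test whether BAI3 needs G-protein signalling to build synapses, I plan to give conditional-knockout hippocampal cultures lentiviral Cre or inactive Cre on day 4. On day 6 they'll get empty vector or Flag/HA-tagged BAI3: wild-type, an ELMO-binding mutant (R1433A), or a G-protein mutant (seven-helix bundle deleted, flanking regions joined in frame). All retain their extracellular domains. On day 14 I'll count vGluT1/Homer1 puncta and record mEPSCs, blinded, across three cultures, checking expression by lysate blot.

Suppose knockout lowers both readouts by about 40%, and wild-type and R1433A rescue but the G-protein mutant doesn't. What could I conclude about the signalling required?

The inference depends on the G-protein mutant differing from wild-type BAI3 only in its ability to couple to G proteins. However, the seven-helix bundle is also the receptor's only membrane anchor. Deleting it and joining the flanks leaves a signal peptide, the extracellular domains and the former cytoplasmic tail, with no transmembrane segment. The whole chain should enter the endoplasmic reticulum lumen and then be secreted or retained there.

This mutant therefore loses several things at once. Its extracellular domains cannot tether presynaptic partners to the postsynaptic membrane, and its tail cannot reach ELMO, PDZ scaffolds or other cytoplasmic partners. It would be expected to fail even if BAI3 worked purely by adhesion. The shared vector and tags do not cancel this difference, and a lysate blot could look normal because it includes protein held in the secretory pathway.

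A smaller concern is that R1433A might retain some ELMO binding, enough to rescue when overexpressed. That would require substantial residual function, which a binding assay and near-endogenous expression could check.

The supposed results would show that BAI3 supports excitatory synapse number and function in these cultures, and that normal ELMO binding is probably dispensable, provided the mutation works as intended. They would not show that G-protein signalling is required, because loss of membrane anchoring is enough to explain the failed rescue. Testing that requires a full-length receptor with intracellular-loop or other coupling mutations, verified to lose G-protein activation while keeping wild-type surface and synaptic levels by live staining of an extracellular tag. A useful companion would replace the bundle with a single transmembrane helix, preserving anchoring and tail orientation. Rescue by that construct would argue against a G-protein requirement, whereas failure of a properly localised coupling mutant would support one.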